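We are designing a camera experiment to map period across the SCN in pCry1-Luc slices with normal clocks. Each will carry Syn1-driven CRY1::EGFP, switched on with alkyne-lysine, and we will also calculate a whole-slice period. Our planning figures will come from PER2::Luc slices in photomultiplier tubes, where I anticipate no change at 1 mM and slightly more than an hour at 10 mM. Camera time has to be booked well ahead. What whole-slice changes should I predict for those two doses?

Predict about an hour of lengthening at 1 mM and about two hours at 10 mM, allowing that the latter may be nearer one and a half. With this induction system, pCry1-Luc slices lengthen more than PER2::Luc slices. Your planning figures would understate the high dose and make a useful low dose look like a wasted booking. The luciferase fusion on PER2 might contribute, but so might CRY1 expression or genetic background.

Here is how I would proceed.

First, reserve camera time for 1 mM. Size that group to detect somewhat under an hour, counting slices as your replicates however many regions you map.

Second, run a pilot with the two lines in parallel on the same instrument. Transduce everything from one virus batch, and give each line vehicle, 1 mM and 10 mM. Put additional pCry1-Luc slices in the top group, since some will lose too much amplitude to yield a period.

Third, subtract each slice's baseline period from its period during treatment, and compare that change with the vehicle slices of its own line.

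Fourth, photograph CRY1::EGFP in every slice at the same elapsed time after adding alkyne-lysine, with identical settings. The signal builds over days, so a slice that waits longer for the microscope would seem to be a stronger expresser.

Finally, plot period change against dose and then against fluorescence. If the lines stay apart at equal fluorescence, they differ in sensitivity and each needs its own calibration. If they come together only on the fluorescence plot, choose each line's dose to reach the expression you want. If they already agree dose for dose, with enough precision to have exposed the expected gap, batch or cohort variation is the likelier explanation and you need no adjustment.

Book the main imaging run with both doses, and set its final numbers from your pCry1-Luc pilot.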